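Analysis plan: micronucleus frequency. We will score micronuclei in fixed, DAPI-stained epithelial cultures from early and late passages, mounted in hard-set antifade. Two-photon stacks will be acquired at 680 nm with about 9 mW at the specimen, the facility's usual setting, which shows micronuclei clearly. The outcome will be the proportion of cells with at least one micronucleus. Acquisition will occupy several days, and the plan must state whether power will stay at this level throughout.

Power will remain at about 9 mW. A faster, brighter scan is worth testing for fixed, mounted DAPI at 590 nm, where tripling power within 2.5–10.5 mW speeds fading only about 3–9 times and a cubic prediction is too pessimistic. Our excitation is at 680 nm. At that wavelength and our power, an increase is reported to cause rapid damage, while a decrease reportedly does little for the already slow bleaching. We will therefore book the full instrument time and score both passage groups at the usual setting.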